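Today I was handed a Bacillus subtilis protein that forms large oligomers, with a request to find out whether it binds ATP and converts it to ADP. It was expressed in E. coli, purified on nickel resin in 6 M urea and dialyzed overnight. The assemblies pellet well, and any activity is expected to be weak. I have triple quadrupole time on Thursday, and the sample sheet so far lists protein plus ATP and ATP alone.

Neither tube tells me what the protein already contains. I would like to believe that urea emptied it, but host ATP and ADP can survive this treatment. I would then score old ATP as binding and old ADP as product. The evidence is sparse and suggests only traces, so I cannot borrow a correction. With a weak signal expected, my priority is to extract protein that never receives ATP.

1. I will extract some stock directly for a first look.
2. From one batch, I will set up replicates of protein with ATP (A) and protein without ATP (B), plus ATP alone (C) and buffer (D).
3. I will quench unseparated aliquots at zero and at intervals. The remainders get identical pelleting and washing, followed by a protein assay. Everything is extracted in 80% methanol with labeled internal standards.
4. I will calibrate in a matrix checked to be nucleotide-free, since standards in protein extract would bury the background in the intercept. Solvent injections go before B and D. The gradient must resolve ATP from ADP because of in-source fragmentation.
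5. For each nucleotide, in moles, total occupancy is (A − C)/monomer recovered in A. Baseline is (B − D)/monomer recovered in B. I will report both and their difference, claiming a gain only beyond replicate uncertainty.
6. For turnover, I will take the ADP slope of unseparated A, subtract those of B and C, and divide by monomer concentration.
7. I will check activity by phosphate release, a mock purification and an active-site mutant, each with its own baseline. Neither a mutant nor EDTA guarantees an inactive blank.

If the baseline proves negligible, I can drop the correction. If it is substantial, I will use ATP with a label distinct from my standards to detect replacement of host nucleotide. Washing makes my occupancies lower bounds, and fast dissociation would send me to an equilibrium method.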